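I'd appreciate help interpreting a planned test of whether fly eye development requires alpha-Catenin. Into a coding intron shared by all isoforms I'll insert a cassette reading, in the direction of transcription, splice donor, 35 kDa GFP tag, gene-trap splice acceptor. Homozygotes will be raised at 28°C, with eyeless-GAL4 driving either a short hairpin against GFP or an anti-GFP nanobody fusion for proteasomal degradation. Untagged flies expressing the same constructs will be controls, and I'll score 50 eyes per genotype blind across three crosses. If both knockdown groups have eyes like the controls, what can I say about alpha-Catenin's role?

You could say nothing about alpha-Catenin's role, because the cassette as described will not tag the protein. Its splice sites are in the wrong order. An artificial exon must read splice acceptor, GFP, splice donor in the direction of transcription.

With a working protein trap, I would ask whether occasional exon skipping leaves enough untagged protein to hide a phenotype. Here the problem is much larger, since a donor before GFP and an acceptor after it mark GFP as intron sequence. Whether the cell uses those sites or simply removes the whole intron using the native ones, GFP is left out of the mature mRNA. The hairpin acts mainly on mature cytoplasmic transcripts and so has no target, and the nanobody has no fusion protein to bind. The two knockdowns would fail for the same reason, so their agreement would add no confidence.

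The misplaced acceptor might also divert some transcripts into aberrant products. That could reduce viability in homozygotes, but it would be an insertion effect independent of GAL4. Healthy homozygotes would suggest that enough normal, untagged protein is being made.

Rebuild the cassette as acceptor, GFP, donor, matching the intron's reading phase at both ends and leaving no stop codon in the tag. Before crossing, confirm exon inclusion by RT-PCR across the flanking exons, and look for GFP at adherens junctions. An anti-alpha-Catenin blot of homozygotes should show a band shifted by about 35 kDa, with little or none at the native size. Then verify depletion in eye discs and run your blinded scoring as planned.

Because alpha-Catenin links cadherin junctions to actin, I would expect effective depletion to give small, rough or missing eyes, possibly with pupal death, so count unhatched pupae too.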